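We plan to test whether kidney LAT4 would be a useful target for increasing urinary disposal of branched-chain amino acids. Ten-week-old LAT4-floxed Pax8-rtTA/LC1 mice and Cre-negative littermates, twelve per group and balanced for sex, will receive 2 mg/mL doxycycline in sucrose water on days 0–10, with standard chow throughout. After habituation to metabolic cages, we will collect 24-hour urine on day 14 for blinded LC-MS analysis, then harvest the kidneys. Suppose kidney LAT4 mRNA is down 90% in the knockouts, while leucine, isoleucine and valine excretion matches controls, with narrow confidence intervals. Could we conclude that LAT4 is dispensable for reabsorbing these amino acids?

Urinary excretion is the difference between what is filtered and what is reabsorbed. Normal excretion could therefore mean that the tubules manage without LAT4, but it would also result if they still contained enough LAT4 to do the job.

Several other explanations carry little weight. Narrow confidence intervals and blinded analysis argue against a substantial leak hidden by noise. Both groups receive doxycycline and sucrose. A lower filtered load could mask a small defect, but reabsorption is normally around 99% complete, so losing even a few percentage points would multiply excretion, and plasma concentrations would have to fall severalfold to conceal it. Compensation by other basolateral transporters would be a legitimate form of dispensability.

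The remaining issue is whether the transporter has actually gone. A 90% fall in mRNA indicates efficient recombination, and this driver acts broadly along the tubule, including the proximal segments that recover amino acids. However, deleting the gene does not remove protein already in the membrane. Urine is collected only fourteen days after induction begins and four days after it ends, and adult tubular cells divide too slowly to dilute that protein appreciably. The half-life of LAT4 in these cells is not established by anything in the plan. If it were one day, very little of the original pool would remain, whereas if it were a week, a quarter or more would. In a tubule with spare transport capacity, that could sustain normal reabsorption on standard chow, giving exactly the proposed combination of low mRNA and normal urine.

Dispensability could not be concluded, because there is a real risk of rejecting the target while it is still functioning. The harvested kidneys should be immunostained for basolateral LAT4 in proximal tubules, with the Cre-negative kidneys as the reference. If the protein is essentially absent, the conclusion holds for these dietary conditions. If it persists, urine collection needs repeating in a cohort left longer after induction.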